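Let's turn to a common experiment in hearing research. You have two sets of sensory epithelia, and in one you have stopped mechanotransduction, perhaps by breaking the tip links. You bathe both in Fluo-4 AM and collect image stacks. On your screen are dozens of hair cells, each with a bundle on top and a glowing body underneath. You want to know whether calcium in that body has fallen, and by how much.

Your eye goes to the top of the soma, because it's bright and close to the channels. But much of that light appears to come from dye stuck in mitochondria and vesicles, and it persists with the channels shut. Loading briefly at room temperature won't entirely spare you. Measure there and you may conclude that nothing happened.

So turn the stack sideways and use the bottom half of the cell. Trace intensity along several cells from each set to see where the speckles end. Start your box halfway down, or lower if the speckles demand it, and finish just inside the base. Keep that rule for both sets, and divide treated mean intensity by the control mean. With broken tip links, expect around half.

Why would the far end respond? Probably because the cell hyperpolarizes, which closes voltage-gated calcium channels in its basolateral membrane. The response may therefore differ under voltage clamp. And that figure of a half comes from chick tissue, so repeat the traces whenever you change species, dye or loading.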